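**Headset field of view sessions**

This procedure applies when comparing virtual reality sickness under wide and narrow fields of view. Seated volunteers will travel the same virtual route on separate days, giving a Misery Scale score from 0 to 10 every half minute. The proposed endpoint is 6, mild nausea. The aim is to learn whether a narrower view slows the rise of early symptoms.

A rating of 6 can come only seconds before vomiting. Among adults physically oscillated fore and aft with covered eyes, roughly one in four retches or vomits within 30 seconds of that stopping score at least once across several sessions. The risk in headsets is uncertain, so take precautions and check locally.

1. Mention vomiting during consent, and place bags and cleaning supplies within reach, because the endpoint may leave no time to fetch them.
2. Teach that 6 is the first mild nausea, and agree on a separate stop signal, so quitting never depends on a number.
3. Ask yes or no about nausea at every rating, to check how the scale is being used.
4. Stay attentive when scores flatten, since in physical oscillation a jump can follow a plateau.
5. Observe pilot participants for five minutes after stopping, then ask about nausea onset and strength. Retrain anyone who reported late, and try a lower limit if retching came within seconds of onset.
6. Try an earlier endpoint, although its protective value has not been demonstrated. This comparison needs only early symptoms, so end the scene at 5 or higher, or the first yes, and keep the bags out.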